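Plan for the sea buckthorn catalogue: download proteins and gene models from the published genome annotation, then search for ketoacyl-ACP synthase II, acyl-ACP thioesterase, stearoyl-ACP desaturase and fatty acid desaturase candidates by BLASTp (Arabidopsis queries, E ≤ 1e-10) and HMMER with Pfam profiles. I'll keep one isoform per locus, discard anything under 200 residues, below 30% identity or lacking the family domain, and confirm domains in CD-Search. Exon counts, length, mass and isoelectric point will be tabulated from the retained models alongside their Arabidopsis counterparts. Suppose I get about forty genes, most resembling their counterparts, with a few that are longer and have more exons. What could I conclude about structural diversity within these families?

The obvious reading is that these families are largely conserved, with a few members that have gained exons and extra protein sequence in sea buckthorn.

However, every structure in the table comes from the annotation, and gene predictors sometimes join neighbouring genes into one model. Such a model would be longer and have more exons, exactly like my outliers. None of the filters would remove it: the length cutoff is only a minimum, BLASTp scores the locally matching region, and HMMER and CD-Search will still find the intact family domain. Mass and isoelectric point come from the same sequence, so they add no independent support. A few faulty models among forty is quite plausible in an automated plant annotation, and those few would carry the whole claim of diversity.

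Each outlier needs inspection. I should align it end to end with its Arabidopsis counterpart, search the extra segment separately, and look for a duplicated or unrelated domain, an unusually long joining intron, or two separate genes at the corresponding locus in related species. RNA-seq junction reads, full-length transcripts or RT-PCR across the join would show whether it is one transcript. Unsupported fusions should be split and their properties and family counts recalculated.

The conclusion that holds is that most members have conserved structures. The longer models remain possible annotation errors and cannot count as structural diversity until transcripts support them.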